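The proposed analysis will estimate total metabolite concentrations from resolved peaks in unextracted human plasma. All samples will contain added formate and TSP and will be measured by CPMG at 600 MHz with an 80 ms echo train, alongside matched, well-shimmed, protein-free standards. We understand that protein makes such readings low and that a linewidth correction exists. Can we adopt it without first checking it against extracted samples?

Yes. Protein widens and attenuates plasma peaks, lowering readings usually by up to 30% and occasionally by half, and under these conditions the correction restores resolved peaks to within about 10% of totals.

Using full widths at half maximum in Hz, we will define excess as sample metabolite width − standard metabolite width − (sample formate width − standard formate width). Formate will also set concentrations, since albumin diminishes TSP's signal.

We will multiply every resolved peak's concentration by (0.567 × excess + 0.9984), separately in each sample, and proceed without an extraction check.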